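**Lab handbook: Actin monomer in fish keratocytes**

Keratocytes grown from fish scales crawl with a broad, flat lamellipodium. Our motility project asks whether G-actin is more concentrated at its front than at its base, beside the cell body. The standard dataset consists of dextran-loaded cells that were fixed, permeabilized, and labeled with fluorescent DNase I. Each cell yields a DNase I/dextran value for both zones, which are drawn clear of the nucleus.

Always pair these samples with sister cells permeabilized while alive. Their staining reveals probe bound to mitochondria and filament pointed ends, which a volume correction leaves in the data.

1. Allow roughly twelve cells per group in each of several cultures, because you will compare group means.
2. Treat the live group for 3–5 minutes with 1% Triton X-100 to release monomer. To preserve the cytoskeleton, use osmotically matched 100 mM PIPES (pH 6.9) containing 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000, 10 µM phalloidin, and 10 µM taxol. Rinse once, then fix.
3. Label both groups with 5 µg/mL DNase I and keep imaging settings constant, so intensities are comparable.
4. Divide each zone's background-subtracted mean in extracted cells by its fixed-first counterpart. Use DNase I alone, since dextran washes out.
5. Publish these residual fractions with the front/base ratio. A higher fraction at the base probably hides front enrichment, whereas a higher one in front could create it. Growth cones suggest the former, but keratocytes may differ.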